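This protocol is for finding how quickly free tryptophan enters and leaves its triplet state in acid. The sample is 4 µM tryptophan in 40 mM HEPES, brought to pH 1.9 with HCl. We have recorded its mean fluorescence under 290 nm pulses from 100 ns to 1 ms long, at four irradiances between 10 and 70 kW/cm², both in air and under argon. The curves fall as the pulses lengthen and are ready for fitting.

1. Read the sample composition before fitting. In acid with little or no buffer, tryptophan brightens over about 0.5–10 µs, apparently through light-driven protonation changes, and this hides the triplet. This sample contains 40 mM HEPES, which speeds proton exchange enough to make the effect negligible even at pH 1.9. Analyze the curves as recorded.

2. Fit them together with a triplet, a radical relaxing in 60–100 µs and a slower dark state, because all three remove fluorescence. No proton-exchange term is needed.

3. Link the irradiances through the triplet build-up rate, which below saturation is b = σΦ·τ·kisc. Here σΦ is the excitation rate, τ is the fluorescence lifetime and kisc is the intersystem crossing rate. With triplet decay rate kt, the relaxation rate is b + kt and the amplitude is b/(b + kt).

4. Use the acidic lifetime, roughly 1 ns, since the neutral value of 3 ns would make kisc up to threefold too small.

5. Give the air and argon samples separate values of kt, because oxygen quenches the triplet, and report the fitted rates.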